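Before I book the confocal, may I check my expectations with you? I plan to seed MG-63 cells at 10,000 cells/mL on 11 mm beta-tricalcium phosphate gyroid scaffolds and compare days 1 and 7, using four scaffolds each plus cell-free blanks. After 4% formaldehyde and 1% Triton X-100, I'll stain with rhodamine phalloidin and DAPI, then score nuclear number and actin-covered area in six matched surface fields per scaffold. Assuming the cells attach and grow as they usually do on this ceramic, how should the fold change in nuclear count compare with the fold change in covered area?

Let's write covered area as cell number times footprint per cell, less any overlap. The two fold changes will match if each cell's visible footprint stays the same. MG-63 cells usually attach and spread on this ceramic within a day, and we are seeding sparsely, so we start with mostly separate cells and room to grow.

Could the footprint change enough to matter? Further spreading after day 1 would favour area, while crowding would favour nuclei. If we started at 5% coverage and the cells multiplied eightfold, we would reach only about 40%, so saturation of whole fields needn't be a problem. Daughter cells do stay together, though, and pack more tightly within patches, which should hold area back somewhat.

We might also wonder whether an isolated, round DAPI spot at day 7 is really a nucleus, since ceramic grains can scatter light or retain dye. To distort the ratio, such spots would have to make up a sizeable share of the count. A few among tens or hundreds of nuclei won't do that, and the blanks and the surrounding actin let us recognise them.

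So we should expect both measures to rise by broadly similar factors, with nuclear count probably a little ahead. As a rough estimate, that means five- to tenfold for nuclei and somewhat less for area, with the gap widening wherever cells become confluent. Go ahead and book, and take short z-stacks so that we capture the curved surface equally on both days.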